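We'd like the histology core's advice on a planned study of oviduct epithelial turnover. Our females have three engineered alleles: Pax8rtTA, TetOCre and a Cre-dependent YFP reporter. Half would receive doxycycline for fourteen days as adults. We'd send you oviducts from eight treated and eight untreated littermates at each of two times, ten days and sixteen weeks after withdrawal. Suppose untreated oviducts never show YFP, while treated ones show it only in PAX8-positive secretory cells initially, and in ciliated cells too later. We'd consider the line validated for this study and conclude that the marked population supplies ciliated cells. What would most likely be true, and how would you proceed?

The inference depends on whether a ciliated cell could turn yellow without descending from a cell marked during treatment. Leaky Cre is the obvious route, since even rare recombination accumulates over months. But your untreated littermates cover the same interval, and no YFP in eight animals at the late time makes that contribution very small.

Lingering doxycycline would escape that control, so its timing matters. Its half-life in mouse plasma is a matter of hours, making ten days many half-lives, with room for slower tissue clearance and Cre decay. Residual drug would also have to label ciliated cells after fourteen days of full dosing had failed to. Delayed reporter expression seems similarly unlikely, because YFP should be detectable within a few days of recombination.

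Is it odd that no ciliated cells are labelled at first, up to twenty-four days after dosing began? Adult oviduct epithelium turns over slowly, and induction and ciliogenesis both take time, so that doesn't trouble me much. Sixteen weeks spans over twenty oestrous cycles and gives descendants far longer to accumulate. The marked population could include a PAX8-positive progenitor subset or cells already committed to ciliation, but your wording allows both. It doesn't claim that every secretory cell can do this or that no other source exists.

On our side, cytoplasmic YFP from a secretory cell can overlap a ciliated neighbour in a section, although that error should appear at the early time too. Ordinary confocal scoring with PAX8 and a ciliated marker, in matched oviduct regions, should handle it.

Most likely the line is behaving as intended and the marked population does supply ciliated cells. I'd be fairly confident in that reading and would proceed with the study as designed.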